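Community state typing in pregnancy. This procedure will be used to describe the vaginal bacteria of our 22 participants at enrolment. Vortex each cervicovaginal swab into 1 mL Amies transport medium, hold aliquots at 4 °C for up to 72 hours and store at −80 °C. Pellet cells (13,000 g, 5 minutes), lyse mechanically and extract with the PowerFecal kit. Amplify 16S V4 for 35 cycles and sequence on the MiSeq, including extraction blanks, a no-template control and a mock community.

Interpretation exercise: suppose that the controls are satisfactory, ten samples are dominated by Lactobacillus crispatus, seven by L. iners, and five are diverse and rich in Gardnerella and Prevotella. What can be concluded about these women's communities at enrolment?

Let's follow a bacterium off the swab. It leaves warm, acidic mucus for buffered salts with almost no food, then cools to 4 °C. Could three days there reshuffle the community? To turn a diverse sample into a Lactobacillus-dominated one, or the reverse, we'd need roughly a tenfold or greater relative shift. These organisms barely divide in the cold. Prevotella may die from oxygen exposure, but dead cells generally still pellet with their DNA.

Next our cell is frozen, thawed and spun. If it bursts, some DNA is lost in the supernatant, while a tough lactobacillus must wait for the beads to open it. Those differences and 35 PCR cycles can shift percentages, but are unlikely to manufacture dominance. The satisfactory mock community and the recovery of abundant Prevotella are both reassuring.

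We can therefore take the types as read. At enrolment, ten women (45%) had L. crispatus-dominated communities, type I, seven (32%) had L. iners-dominated communities, type III, and five (23%) had diverse communities, type IV. These describe relative abundance at one visit, and type IV alone doesn't establish clinical bacterial vaginosis.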